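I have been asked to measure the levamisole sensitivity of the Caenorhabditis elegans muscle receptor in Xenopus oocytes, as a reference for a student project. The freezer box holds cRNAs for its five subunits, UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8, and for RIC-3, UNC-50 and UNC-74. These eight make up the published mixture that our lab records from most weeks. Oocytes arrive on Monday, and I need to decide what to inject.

Three accessory proteins are going into one needle, so should I test them separately first? That matters when a receptor is silent and the helpers are guesses. An untested pool can suppress a current that one of its members would have rescued, and a blank recording then says little about any of them.

Here, though, the mixture is the established one for this very receptor, and it works in our hands. This heteromer relies on RIC-3, UNC-50 and UNC-74 together for robust expression. Splitting them would cost me current and oocytes without answering the question I was given.

I will inject all eight cRNAs in our usual amounts and record after the usual incubation. I will check each oocyte with 100 µM acetylcholine, then apply a levamisole concentration series with full washes between applications. Repeating the acetylcholine pulse will reveal any rundown. I will normalize to that reference, fit each cell's curve, and report the EC50 and relative maximum after repeating the work in a second batch.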